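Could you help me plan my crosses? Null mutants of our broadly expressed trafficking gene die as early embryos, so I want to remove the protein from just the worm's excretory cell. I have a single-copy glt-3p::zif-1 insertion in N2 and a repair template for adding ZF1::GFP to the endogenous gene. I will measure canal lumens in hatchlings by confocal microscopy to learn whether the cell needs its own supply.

Settle the driver and background before crossing. Reporters for glt-3, like those for pgp-12, are also active in other embryonic tissues. Your driver might therefore deplete neighbors while the canals grow, leaving a defect as ambiguous as rescue from that promoter would be. The evidence is qualitative, and your insertion may behave differently.

1. Follow a single-copy reporter for your fragment in whole embryos until hatching.
2. If other cells light up, express ZIF-1 from the 785 bp upstream of the T28H11.8 start codon, and verify that pattern too.
3. Build everything in zif-1(gk117). Your protein is needed early, when endogenous ZIF-1 would destroy it in somatic cells without any driver.
4. Check that tag-only, no-driver animals hatch and have normal canals. Examine driver-only canals as well.
5. Confirm that GFP disappears from the excretory cell and persists next door. Put the tagged allele over your null, where a stronger defect suggests incomplete depletion.

T28H11.8 turns on hours after the cell is born, so any remaining lumen could have formed before depletion.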